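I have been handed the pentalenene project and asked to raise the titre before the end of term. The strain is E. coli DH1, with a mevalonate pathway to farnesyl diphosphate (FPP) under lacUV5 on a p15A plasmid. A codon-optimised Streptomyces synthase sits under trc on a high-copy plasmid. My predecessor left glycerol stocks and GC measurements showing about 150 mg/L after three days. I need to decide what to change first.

Most people would screen media first, since the synthase looks well provided for. Yet even this construct can make too little enzyme, and leftover FPP inhibits mevalonate kinase. I will put the synthase alone under T7 on a ColE1-type plasmid, move to DH1(DE3) for its T7 polymerase, and leave upstream expression moderate. Titre could roughly triple, though some enzymes gain only a fifth. Evidence covers few synthases, so I will run trc alongside, with the same DE3 host and upstream plasmid, and compare titres at 24, 48 and 72 hours.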